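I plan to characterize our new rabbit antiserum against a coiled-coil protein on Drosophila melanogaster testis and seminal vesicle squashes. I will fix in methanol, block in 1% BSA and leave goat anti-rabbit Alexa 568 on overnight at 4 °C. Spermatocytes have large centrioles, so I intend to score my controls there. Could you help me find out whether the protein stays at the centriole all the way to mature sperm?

The seminal vesicles are what catch my eye, because they hold mature sperm and your secondary comes from a goat. In these cells, most fluorescent goat and donkey IgG secondaries label the nuclear base, where the centriole sits, without any primary. Spermatocyte centrioles can stay dark with the same reagent, so your control could pass while your antiserum gets credit for a false spot.

I would proceed as follows.

1. Detect the antiserum with an anti-rabbit secondary made of chicken IgY or alpaca VHH. These avoid the background.
2. Include a squash with that secondary alone, and score its mature sperm at the settings used for the full stain.
3. Test the antiserum separately, for example against matched nonimmune rabbit serum, again in mature sperm. A blank secondary control cannot vouch for a new primary.

How efficiently these secondaries detect a primary at this site isn't established, so a missing spot would not prove that the protein has left. Order the replacement now, and base the sperm panel on it and on controls from the seminal vesicle.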